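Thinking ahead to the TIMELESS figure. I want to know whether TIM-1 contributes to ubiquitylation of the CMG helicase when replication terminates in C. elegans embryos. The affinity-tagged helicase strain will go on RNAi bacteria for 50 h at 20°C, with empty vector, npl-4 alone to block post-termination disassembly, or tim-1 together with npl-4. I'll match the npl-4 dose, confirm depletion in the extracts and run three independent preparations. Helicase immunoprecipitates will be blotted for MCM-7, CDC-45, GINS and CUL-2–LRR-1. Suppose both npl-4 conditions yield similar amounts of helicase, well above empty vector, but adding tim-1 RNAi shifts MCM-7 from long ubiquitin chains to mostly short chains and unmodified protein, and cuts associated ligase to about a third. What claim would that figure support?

The interpretation depends on whether both npl-4 samples contain mainly terminated helicase. TIM-1 supports fork progression, and CMG at an unfinished fork is protected from CUL-2–LRR-1, so stalling could lower both ubiquitylation and ligase association indirectly.

The amounts make that unlikely to be the main explanation. As a rough illustration, let empty vector yield one unit of helicase, mostly at active forks, and each npl-4 condition five units. About four units are then trapped after termination. Cutting ligase to a third through stalling alone would require nearly three of those units to be replaced by stalled helicase, almost quadrupling the fork-associated pool while coincidentally preserving the total. Moderate fork slowing would not readily do that. Stalling should also mainly produce unmodified MCM-7 alongside fewer, normally long chains. The shift to short chains instead indicates helicases that are recognized but modified inefficiently.

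Timing and supply give little further cause for concern. Ubiquitylation normally takes roughly minutes or less, whereas blocked helicases can persist through embryonic cycles lasting tens of minutes. That extra time lets a slow ligase catch up, so the blot would tend to understate a rate defect. NPL-4 depletion could also drain free ubiquitin, but it is matched between conditions and would not readily explain the selective loss of bound ligase.

The figure would therefore support the claim that TIM-1 promotes CUL-2–LRR-1 association with post-termination CMG and is needed for efficient formation of long ubiquitin chains on MCM-7 in embryos. Similar CDC-45 and GINS recovery argues against simple loss of helicase. The residual modification could reflect either remaining TIM-1 or TIM-1-independent activity, so an absolute requirement is not established. Showing that TIM-1 recruits the ligase by direct contact would take binding or reconstitution experiments.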